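To map how liquid crystals realign under a voltage, physicists focus a laser at successive depths and compare the scattered light. Unfortunately, switching also shifts and blurs the focus, by an amount that varies with depth, so an optical change masquerades as a molecular one.

Cell biologists follow leukaemia cell maturation through surface markers. A drug that stops proteins acquiring lipid anchors suppresses these markers, probably by disrupting their transport, while maturation genes still switch on. Each intervention has tampered with the means of observation.

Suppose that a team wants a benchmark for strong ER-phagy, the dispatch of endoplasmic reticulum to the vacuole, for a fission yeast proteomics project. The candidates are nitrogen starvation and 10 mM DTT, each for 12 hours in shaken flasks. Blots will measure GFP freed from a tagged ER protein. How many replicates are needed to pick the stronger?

Replication cannot help if one candidate weakens the reporting itself, since every repeat inherits the bias. The counterpart of the focus, or of marker transport, is the vacuolar digestion that frees GFP. DTT can inhibit it, which probably explains limited evidence that blots can rank these treatments backwards. The team might confidently choose the weaker benchmark.

Its replicates are better spent on a readout independent of digestion. Using fusion-defective *fsc1Δ* cells, it should count membrane-containing autophagosomes by electron microscopy, in more than 50 cells per condition, and let variation among independent pilot cultures set the replicate number. A budding yeast project should image vacuolar delivery instead, because there DTT needs no autophagosomes to move ER.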